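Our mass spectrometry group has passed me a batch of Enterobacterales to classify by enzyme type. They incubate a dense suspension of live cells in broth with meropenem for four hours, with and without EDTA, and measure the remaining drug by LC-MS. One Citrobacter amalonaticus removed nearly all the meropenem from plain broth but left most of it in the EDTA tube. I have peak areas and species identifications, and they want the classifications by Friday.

Each peak area reflects what a whole living population did to the drug over four hours. Enough cells with a weak chromosomal serine β-lactamase could clear the plain tube. If EDTA and meropenem together suppress those cells, the drug survives in the other tube, just as if I had inhibited a metalloenzyme. A better detector cannot separate these explanations. The suppression idea is inferred from very limited disk evidence, so I should check it in our format.

I will enter "class unconfirmed" and request standard carbapenem and ceftazidime-avibactam MICs with carbapenemase PCR. My key experiment is imipenem loss with and without relebactam, run beside known serine and metalloenzyme producers. Protection by relebactam would point to a serine enzyme. I will also compare meropenem loss over two hours in water, with and without 50 mM EDTA, to remove growth from the comparison. I have no validated cutoffs, so the controls must guide me.

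Even low MICs and negative PCR would not close the case, since IMP-27 producers can show both and be ceftazidime-avibactam susceptible. If the inhibitors leave doubt, I will have the genome sequenced.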